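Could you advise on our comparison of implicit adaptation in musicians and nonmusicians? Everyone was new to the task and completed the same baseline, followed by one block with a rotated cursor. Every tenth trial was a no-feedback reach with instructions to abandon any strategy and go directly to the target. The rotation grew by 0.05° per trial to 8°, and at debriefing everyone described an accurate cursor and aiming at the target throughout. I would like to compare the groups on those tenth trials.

Go ahead and use those trials as your implicit measure.

Probes like these mislead when people aim away from the target and sometimes fail to stop on request. The measured difference then equals roughly the true implicit difference plus a fraction of the difference in aiming. That is a serious concern when people meet a large rotation again and immediately recall their strategy. Your rotation was small, gradual and unnoticed, and both groups aimed at the target throughout. There was no strategy to carry into the probes.

Express hand angles so that positive values oppose the rotation, and subtract each person's baseline bias at each target. Before inspecting group differences, choose a late window and average each person's probes within it. Compare those averages with a two-sided test, and report the difference with its confidence interval. If the time course matters, compare the full probe curves with a cluster permutation test.

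Both groups had equal baseline practice and no washout, so their feedback history in the task is already matched. You can read the result as a comparison of implicit adaptation.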